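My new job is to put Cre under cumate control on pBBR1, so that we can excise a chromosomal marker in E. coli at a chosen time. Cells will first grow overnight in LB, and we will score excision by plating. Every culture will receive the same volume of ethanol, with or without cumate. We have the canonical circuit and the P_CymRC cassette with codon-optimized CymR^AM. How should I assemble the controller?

Solvent effects come to mind first, but matching the ethanol takes care of that comparison.

What matters more is that an irreversible event will be guarded by a switch for many hours. The evolved option is tempting, yet a regulator that is easier to trigger can also let more through untriggered. When each escape leaves a permanent mark, even slight activity adds up.

CymR^AM would allow more Cre to be made overnight. Some cells could lose the marker early, and I would assign their excision to the wrong time.

Its two substitutions, S110G and A171V, are themselves responsible for higher leak and a narrower cumate range on pBBR1. So I'll start from the engineered cassette and put back Ser110 and Ala171, preserving P_CymRC and the codon-optimized gene. That is tighter than going back to the canonical circuit. A blank western won't establish that Cre is inactive, so I'll score marker loss in uninduced overnight cultures beside a Cre-free control. If too many have excised, I'll try integrating the reverted cassette in single copy and repeat that test.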